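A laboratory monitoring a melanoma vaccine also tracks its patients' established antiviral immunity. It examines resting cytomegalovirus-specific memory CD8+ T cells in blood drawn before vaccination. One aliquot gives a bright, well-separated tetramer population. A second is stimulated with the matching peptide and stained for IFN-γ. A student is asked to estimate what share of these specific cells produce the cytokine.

**1. When would tetramer counts be a doubtful denominator?**

They are doubtful for recently primed, self-reactive cells in tumors, where weak or sparse receptors can prevent staining although abundant peptide still elicits IFN-γ.

**2. Does that concern apply here?**

No. These are resting blood cells that recognize a foreign antigen and stain clearly, so the tetramer count is a reasonable estimate of their number.

**3. What should the student calculate?**

The student should express both readouts as percentages of CD8+ cells, subtract backgrounds, and divide IFN-γ by tetramer as usual. Multiplying by 100 gives the estimated percentage responding.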